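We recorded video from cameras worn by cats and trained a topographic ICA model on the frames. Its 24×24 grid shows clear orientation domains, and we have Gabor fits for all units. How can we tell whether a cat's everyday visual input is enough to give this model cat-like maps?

Replot each unit at its fitted receptive-field center, colored by orientation, without smoothing. Cat V1 is smoothly retinotopic, but your grid is only locally so, and its separate domains can land on top of one another in the visual field.

Test clustering on that new map. For each of four equal orientation ranges, sort its M centers into B ≈ M equal spatial bins and compute Σ p log(pB) from the nonzero bin fractions p. Claim domains only if scores are unusually high against both 10,000 uniform random layouts and orientations shuffled among your centers.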